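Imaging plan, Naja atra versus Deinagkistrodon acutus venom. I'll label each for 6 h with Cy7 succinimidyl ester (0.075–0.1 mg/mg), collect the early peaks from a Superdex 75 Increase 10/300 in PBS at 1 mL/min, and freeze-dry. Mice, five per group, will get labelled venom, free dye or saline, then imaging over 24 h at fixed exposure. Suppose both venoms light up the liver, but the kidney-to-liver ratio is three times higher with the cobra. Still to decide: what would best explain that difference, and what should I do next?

Let's start with the cleanup, which normally relies on one large protein running well ahead of a small dye. Cobra venom is a mixture dominated by 6–8 kDa toxins, so could free dye overlap them? On this column we expect those proteins at roughly 14–17 mL and dye near 19–20 mL or later. That should be enough separation. Tripling the ratio would require substantial, cobra-specific carryover, which is unlikely when we collect ahead of the dye.

We could instead cut too early and lose the small toxins. That would make the cobra sample less representative, but should shrink the kidney difference, so it hardly explains our result.

Now we compare sizes. Small cobra proteins pass readily through the glomerulus and are taken up by proximal tubules, where label lingers. Deinagkistrodon venom contains more proteins of roughly 25–60 kDa or above, which filter less readily and favour hepatic clearance.

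Our best explanation is therefore size-dependent renal filtration and uptake, which need not mean greater kidney injury. Next we should run both preparations beside whole venom on tricine SDS-PAGE, scanning fluorescence before staining, to confirm that small proteins were retained and free dye is minor. Kidney sections can then test for tubular localisation and damage.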